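Methods that find things by resemblance report distant relatives as missing. When short sequencing reads are aligned to a reference genome, a duplicated gene's conserved exons find their match while its diverged introns may not. The duplicate then appears to have no introns, although their DNA was in the tube all along.

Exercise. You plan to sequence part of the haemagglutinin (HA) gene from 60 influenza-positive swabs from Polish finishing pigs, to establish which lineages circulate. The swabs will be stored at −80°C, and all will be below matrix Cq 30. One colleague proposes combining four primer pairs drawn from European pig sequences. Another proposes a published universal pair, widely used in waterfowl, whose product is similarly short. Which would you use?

Solution. The waterfowl primers act as the reference genome does, admitting only what resembles them. Swine HAs with different primer sites would disappear like the introns, and you would underestimate the herds' diversity, perhaps blaming the freezer for the blanks. There is one practical difference. Unaligned reads survive for reanalysis, whereas failed PCRs merely consume RNA, so the correction belongs at the start.

Take the first proposal. Universal HA primers can leave most European swine swabs untyped, probably because of mismatch, and neither a low Cq nor a short product protects you. Adding lineage-matched pairs can lift total success to around three quarters, and higher in strong samples, although the evidence is limited.

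Align recent avian-like H1, human-like H1, pandemic H1 and H3 sequences separately. For each, choose a pair spanning 180–230 bases across the cleavage site, moving any poorly fitting primer instead of piling on degenerate positions. Mix at 0.2 µM per primer in a one-step RT-PCR, and test every lineage in a pilot.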